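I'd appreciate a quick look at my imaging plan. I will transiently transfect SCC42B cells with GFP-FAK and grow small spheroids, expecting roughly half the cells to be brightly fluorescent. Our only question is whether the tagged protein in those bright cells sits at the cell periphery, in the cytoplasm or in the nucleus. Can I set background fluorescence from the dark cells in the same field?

Partial transfection leaves bright and dark cells side by side under the same optical conditions. That causes trouble when dark cells are the baseline for detachment or E-cadherin, because both change in those cells in GFP-FAK spheroids. You are only locating a bright tag, so their adhesion is irrelevant, and any faint expression would just make your threshold stricter.

Measure dark cells at a similar depth with identical settings, place the threshold above their signal, and map the fluorescence that exceeds it. Go ahead with the background from the same field.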